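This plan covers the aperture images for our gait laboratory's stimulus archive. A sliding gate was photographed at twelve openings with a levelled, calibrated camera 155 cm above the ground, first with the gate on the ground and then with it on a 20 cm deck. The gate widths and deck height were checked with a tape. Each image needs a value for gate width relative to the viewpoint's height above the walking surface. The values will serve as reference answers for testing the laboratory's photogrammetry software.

The standard denominator is camera height minus floor rise, which can mislead when applied to human judgments, because viewers may locate eye level away from the vanishing point and shift it upward with the floor. Such work calls for each viewer's eye-level settings in each scene. Our values, however, are references for software that recovers physical geometry, and nobody's perception enters them. We will therefore divide each taped width by 155 cm for the ground images and by 135 cm for the deck images, and archive those ratios with their measurement tolerances.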